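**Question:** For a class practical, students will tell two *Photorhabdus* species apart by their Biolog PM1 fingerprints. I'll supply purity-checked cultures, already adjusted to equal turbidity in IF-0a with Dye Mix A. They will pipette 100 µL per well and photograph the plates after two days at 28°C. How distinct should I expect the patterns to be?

**Best answer:** Uneven inocula are the usual classroom worry, but you are matching the suspensions yourself.

What catches my eye is that both organisms must perform in one off-the-shelf medium. Whenever a medium dampens activity across a whole panel, differences shrink toward the baseline, and unlike samples can look alike.

IF-0a is reported to inhibit *Photorhabdus* growth and respiration. Neither the reason nor the size of the effect is known, and strains may differ, but expect pale plates on which students may miss real differences.

Make the suspensions in ammonium-free modified M9 salts, pH 6.8, with 1× dye. Add 0.05% Casamino Acids, because the tested strains couldn't use inorganic nitrogen either. Set them to 85% transmittance and dilute 1:100 in that mix. Rehearse with both cultures before the class, looking for substrate wells that are clearly darker than the negative control.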